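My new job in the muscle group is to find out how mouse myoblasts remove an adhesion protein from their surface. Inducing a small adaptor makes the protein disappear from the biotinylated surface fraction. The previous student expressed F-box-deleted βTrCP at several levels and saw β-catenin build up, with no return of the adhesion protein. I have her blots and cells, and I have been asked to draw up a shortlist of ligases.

These blots could come from an irrelevant ligase or from an inhibitor that misses this particular substrate at every dose. Such misses occur, though nobody knows how often, so βTrCP stays on my list.

I will disrupt both Btrc and Fbxw11, confirm each allele, and return the genes one at a time because their contributions may differ. My measure is uninduced surface signal divided by induced signal. Dependence should push it toward one until the right paralog returns. Alongside wild type, I will test an adaptor defective in βTrCP binding, remembering that any difference surviving the knockout could reflect other lost partners.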